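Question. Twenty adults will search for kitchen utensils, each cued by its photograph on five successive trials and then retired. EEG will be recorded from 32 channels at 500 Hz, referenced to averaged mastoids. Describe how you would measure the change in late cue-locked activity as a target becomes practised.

Model answer. The activity is specified only by its timing. Waves of opposite sign can occupy the same interval, so an upward shift could mean either more of a positive wave or less of a negative one.

Simple shapes give a late positive component (LPC) that declines with practice. Photographs, for unknown reasons, can instead give a frontocentral negative slow wave whose decline raises the voltage. Labelled an LPC, this would falsely suggest that familiar utensils demand more effort.

I would therefore identify the wave first, averaging over repetitions, inspecting Fz, Cz and Pz, and mapping 475–700 ms. Given a sustained frontocentral negativity, I would take its signed mean at Cz per participant and repetition, scoring the N2 (200–250 ms) and N400 (350–450 ms) apart from it. I would test repetition by Greenhouse–Geisser-corrected ANOVA, and report rising voltage as a diminishing negativity.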